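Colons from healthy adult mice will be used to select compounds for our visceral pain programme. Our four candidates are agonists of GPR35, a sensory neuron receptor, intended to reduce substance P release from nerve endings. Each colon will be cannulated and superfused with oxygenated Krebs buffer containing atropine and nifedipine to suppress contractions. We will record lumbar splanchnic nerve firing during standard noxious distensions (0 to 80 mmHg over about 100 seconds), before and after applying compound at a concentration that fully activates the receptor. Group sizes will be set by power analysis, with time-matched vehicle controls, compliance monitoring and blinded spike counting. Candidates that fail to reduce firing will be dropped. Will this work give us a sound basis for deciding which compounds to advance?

What has to be happening in this colon for a working compound to reduce firing? The candidates are meant to curb substance P release, so released substance P must be contributing to the response being measured. Yet distension excites splanchnic endings directly through mechanically gated channels. Substance P mainly modulates that response, increasing excitability when inflammation or irritants drive its release. In healthy tissue, even a noxious ramp to 80 mmHg may involve little of this amplification. A compound could therefore block release completely and leave the spike count almost unchanged.

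Would power analysis or full receptor activation rescue that? Neither can reveal an effect on a process that is barely operating. GPR35 agonists might also dampen excitability directly, but selecting on that would favour a different property from the intended one. Since failure means elimination, all four could be lost for the wrong reason.

Could the buffer hide an effect instead? Nifedipine blocks L-type calcium channels, whereas sensory peptide release can proceed through N-type channels and calcium-permeable TRP channels. Atropine blocks muscarinic receptors, leaving neurokinin receptors available. I see little reason to remove either, especially as contractions would complicate the recording.

What about a false success from a relaxing wall or a tiring preparation? Compliance monitoring would expose the first, and time-matched vehicle controls would account for the second. Blinded counting handles scoring bias. The measurement itself looks reliable to me, which leaves the state of the tissue as my concern.

As designed, this is not a sound basis for dropping candidates, and I think the risk of false negatives is substantial. I would base selection on whether compounds prevent mechanical hypersensitivity in colons sensitised with a stimulus that releases substance P, such as a TRPA1 agonist. I would first confirm that an NK1 antagonist reduces that sensitisation, showing that the assay depends on the intended pathway. A candidate that blocks the heightened response while sparing normal firing would then deserve to advance.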